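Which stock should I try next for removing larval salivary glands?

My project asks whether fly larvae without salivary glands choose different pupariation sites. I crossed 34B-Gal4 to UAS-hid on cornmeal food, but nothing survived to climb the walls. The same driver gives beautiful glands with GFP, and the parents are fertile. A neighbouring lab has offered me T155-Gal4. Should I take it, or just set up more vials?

Best answer: Neither is likely to get you puparia. Both drivers, along with AB1 and C147, give no surviving larvae with hid. Bright glands don't prove that a driver is silent elsewhere, and expression in vital tissue is the likely, though unproven, explanation.

Ask for GawB-derived hsp70-Gal4 and skip the heat shock. Odd as it sounds, that construct is already on in larval salivary glands, so hid can destroy them while the animal goes on to pupariate.

Look at it with UAS-nuclear-GFP first, making sure that each instar shows glands alone. Next, use a UAS-hid stock that also carries the reporter. You want live larvae with no detectable glands beside GFP-only controls with clear ones.

Keep everything at 25°C and avoid any spot that reaches 30°C, where Gal4 may turn on throughout the body. Also give both groups freshly made yeast paste, roughly 1:1 dry yeast and water, and keep it moist. Survival hasn't been pinned down, so count how many hatchlings pupariate before scaling up.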